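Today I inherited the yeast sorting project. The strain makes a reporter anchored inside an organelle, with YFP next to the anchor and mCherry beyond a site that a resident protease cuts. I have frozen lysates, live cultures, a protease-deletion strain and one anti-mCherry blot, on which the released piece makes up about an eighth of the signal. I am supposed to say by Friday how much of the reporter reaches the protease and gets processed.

Before I call that an eighth of the molecules, I need to know whether free mCherry shows up as well as the fusion does. It can be badly under-detected while still forming a tidy band, so most of this reporter might already be cut.

My first job is an anti-GFP blot of the same lysates, with product over total worked out separately for each antibody. My second is a measurement that avoids transfer. Since the precursor is anchored, I can permeabilize the cells and organelle and image how much mCherry escapes, using the deletion strain as the uncleaved baseline. If both readings are much higher, I will distrust the original ratio.

I can also compare precursor bands, using 1 − U(wild type)/U(deletion), provided expression and loading match, though degradation would count too. If I can obtain fully cut material, equal loads give k = product(fully cut)/precursor(uncut), and then f = product/(product + k × precursor).

Support for this bias comes from few setups, so I won't borrow a factor. For now, my figure is labeled as possibly a large underestimate.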